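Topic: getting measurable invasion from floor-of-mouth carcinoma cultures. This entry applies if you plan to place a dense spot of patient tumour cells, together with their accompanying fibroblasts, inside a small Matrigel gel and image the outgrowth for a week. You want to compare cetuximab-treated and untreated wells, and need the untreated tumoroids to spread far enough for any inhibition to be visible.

The usual fix for weak invasion is more collagen I, but with these cultures it makes the gel contract and fall apart, typically near day five. You lose the endpoint, and a shrinking gel can resemble a cetuximab response. Collagen may make the fibroblasts pull harder, or the mixed gel may just be easier to draw together. There is no defined safe dose to fall back on.

Remove the collagen and change the feed. Allow 30 µL of pure Matrigel at 4 mg/mL to set in each well for two hours, then deposit 5,000 cells at one point on top. Combine one volume of complete Endothelial Cell Growth Medium 2 with one volume of DMEM/F12, containing 10% serum, that cancer-associated fibroblasts have conditioned. Surface spots fed this way grow large and invasive while the gel lasts the full seven days.

Do not revert to ordinary serum medium, which gives small tumoroids that do not invade. Use the blend for expansion as well, since endothelial medium alone on plastic produces spheroids lacking fibroblasts.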